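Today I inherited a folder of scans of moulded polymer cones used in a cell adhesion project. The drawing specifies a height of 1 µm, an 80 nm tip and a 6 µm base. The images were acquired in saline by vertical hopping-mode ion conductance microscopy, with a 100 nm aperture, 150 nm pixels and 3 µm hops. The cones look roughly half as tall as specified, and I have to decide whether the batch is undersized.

Those small tips make me pause. A sharp feature can lose its whole height in a vertical scan if its sides run almost parallel to the pipette, because the current stays above the setpoint until the substrate is close. That would call for a tilted approach.

But these cones spread to 6 µm at the base. Their wall angle from vertical is arctan[(6000 − 80)/(2 × 1000)], about 71°, so the flanks rise only 19° from the floor. They face the aperture well enough to stop it all the way up. Even if my pixels straddle an apex, that slope costs me a few tens of nanometres at most, which cannot explain a shortfall of around 500 nm. The hops provide ample clearance too.

I will use the existing scans. After the routine check of the height calibration, I will fit a plane to the floor, subtract it, and read each cone's maximum. If those values confirm the shortfall, I will report the batch as undersized. I have no reason to tilt the pipette.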